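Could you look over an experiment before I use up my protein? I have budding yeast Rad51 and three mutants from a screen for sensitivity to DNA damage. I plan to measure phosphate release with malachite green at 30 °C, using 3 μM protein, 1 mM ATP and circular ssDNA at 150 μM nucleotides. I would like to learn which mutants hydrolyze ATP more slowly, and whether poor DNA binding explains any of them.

Replace the single DNA concentration with a titration. Your recipe supplies 50 nucleotides per protomer, which is safe only if activity levels off. Human RAD51 instead peaks near 3 nucleotides per protomer and then slows, enough for wild type to resemble a variant with little more than half its turnover. That behavior is known under a narrow set of conditions, and the yeast enzyme may simply plateau. Here is how to find out.

First, center the experiment on three nucleotides for each subunit, which for you is 9 μM nucleotides. Keep your protein and ATP concentrations, and run all four proteins with 0, 3, 6, 9, 12, 18, 30 and 90 μM nucleotides. Add your 150 μM condition for reference. Keep the low points even if protein is scarce, because a flat stretch at high DNA can lie well below the maximum.

Next, overlay the curves. If a mutant tops out at the same ratio as wild type but at a lower rate, and extra DNA does not help, weak binding is an unlikely explanation. If it needs more DNA to reach its maximum, suspect binding or filament assembly. Remeasure its concentration, run a direct binding assay and show its entire curve.

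Then look at the DNA-free and low-DNA tubes. High basal hydrolysis shrinks fold stimulation, so list the absolute rates too.

Finally, fix DNA at the optimum the proteins share and run triplicate ATP series from about 5 μM to 1 mM. Check that you can detect initial rates at the low end. Fit v = kcat[E][ATP]/(Km + [ATP]), using the protomer concentration for [E]. This reveals Km changes that 1 mM ATP would hide.

Clear a mutant only against wild type working near its maximum, and assay strand exchange before attributing a recombination defect to slow hydrolysis.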